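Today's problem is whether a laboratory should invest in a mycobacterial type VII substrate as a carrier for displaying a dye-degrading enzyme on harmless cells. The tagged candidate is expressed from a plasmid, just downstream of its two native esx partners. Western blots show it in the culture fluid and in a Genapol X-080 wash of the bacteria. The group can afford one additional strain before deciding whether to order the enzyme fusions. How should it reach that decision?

Spend that strain on a deletion of both esx partners, with the promoter, the carrier's ribosome-binding site, its coding region and its tag all preserved. The investment depends on whether the wash contains exported protein, and this deletion can remove the wash signal without stopping production.

Consider what could happen with a secretion motif mutant instead. The band in the culture fluid disappears, so everyone believes export is blocked. The wash band stays as strong as ever, so they declare it an artifact and abandon a potentially useful carrier. Yet the mutation may have blocked only release.

Run cells, culture fluid, wash and washed pellet from the parent and deletion strains, with a lysis marker and a native surface protein. Trust the control if it still makes ample carrier but has none in fluid or wash. Verify this, since the approach has little precedent. If wash signal persists, test a mutant of the responsible secretion system.

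Order the fusions once the control passes and immunostaining of intact parent cells confirms that the carrier is exposed.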